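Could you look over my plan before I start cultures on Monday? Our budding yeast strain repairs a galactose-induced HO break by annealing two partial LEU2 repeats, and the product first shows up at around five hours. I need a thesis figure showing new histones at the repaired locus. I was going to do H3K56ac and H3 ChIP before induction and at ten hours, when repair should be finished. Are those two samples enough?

They would probably show no difference, and extra time points alone are unlikely to help. Sirtuins seem to remove H3K56ac almost as it arrives, even with the checkpoint on.

Add a parallel flask containing 25 mM nicotinamide from induction onward to inhibit them. Keep your uncut sample, but concentrate the harvests around five hours, because the mark fades even with the drug. Measure cutting, repair and Rad53 phosphorylation in both flasks in case treatment shifts them.

Pull down H3K56ac and H3 from the same chromatin, and assay about 0.6 kb from the break and at an uncut locus. For each locus separately, plot (H3K56ac IP/input)/(H3 IP/input) relative to time zero.

You are looking for a short-lived rise specific to the break in the treated flask. Let total H3 recovery tell you whether chromatin reassembled. If neither flask shows a rise, check the drug with a bulk H3K56ac blot and the antibody with an rtt109 deletion. This rests on limited evidence, so locate your own peak with a pilot.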